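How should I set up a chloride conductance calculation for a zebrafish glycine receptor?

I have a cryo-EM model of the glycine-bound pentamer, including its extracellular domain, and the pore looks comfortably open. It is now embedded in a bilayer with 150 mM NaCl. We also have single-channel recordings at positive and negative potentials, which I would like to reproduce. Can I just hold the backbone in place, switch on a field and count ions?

Best answer: A cryo-EM model can have an open pore while its extracellular entrances are constricted. Ions may arrive mainly through side windows between subunits, so freezing narrow windows can cut entry severalfold and create false rectification. For chloride, reduced entry means less outward current.

Let the receptor loosen first. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns. Then run four 1 µs replicates without voltage or backbone restraints, tethering glycine at 0.25 kcal/mol/Å². This long stage matters most, because relaxation can take hundreds of nanoseconds.

Once domain RMSDs and opening radii level off, pick at least two frames with wet pores and typical windows, before seeing any currents. Restrain each to itself at 5 kcal/mol/Å², keeping the deposited model as a control. Run three 150 ns replicates each at 0, ±100 and ±250 mV, with field equal to voltage over box height. Divide net transferred charge by time, and fit each polarity separately.

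Support comes from one cation channel, so check both slopes against your recordings.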